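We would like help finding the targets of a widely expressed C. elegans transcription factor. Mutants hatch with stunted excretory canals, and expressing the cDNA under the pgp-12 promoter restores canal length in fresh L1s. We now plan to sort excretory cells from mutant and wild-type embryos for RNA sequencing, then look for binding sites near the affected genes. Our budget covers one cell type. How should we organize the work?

Your choice of cell rests on pgp-12 rescue of an embryonic process. That promoter, like glt-3, is also active elsewhere in embryos, so the relevant direct targets could lie in cells you would discard.

Before sorting, image your fragment's reporter in whole embryos during outgrowth, and repeat the rescue with the cleaner 785 bp T28H11.8 promoter. If it rescues, proceed to sequencing. Failure is ambiguous because expression starts late. Alternatively, deplete the endogenously ZF1-tagged factor with T28H11.8-driven ZIF-1. Since endogenous ZIF-1 acts in early somatic cells, include tag-only, no-driver animals, and use zif-1(gk117) if the factor is needed early.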